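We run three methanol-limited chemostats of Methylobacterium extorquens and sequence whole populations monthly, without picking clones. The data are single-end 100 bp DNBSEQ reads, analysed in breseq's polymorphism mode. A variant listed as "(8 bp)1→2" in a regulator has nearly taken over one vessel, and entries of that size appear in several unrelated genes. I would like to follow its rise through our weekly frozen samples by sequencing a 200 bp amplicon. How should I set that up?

Measure the allele before designing the assay. Your organism carries many insertion sequences, and one duplication length recurring at unrelated loci suggests the target repeats they create. With reads too short to cross an element, breseq can report the repeat alone. Your variant is probably a kilobase-scale insertion, so a short PCR would mostly recover the ancestral allele and miss the sweep.

Start with the clipped reads at the site. Look for the left and right flanks entering opposite ends of one element. Reads holding two adjacent copies between unique flanks would instead support a tandem duplication.

Next, isolate a carrier and amplify the locus beside the ancestor, with unique flanking primers and extension sufficient for several kilobases. An element usually adds 0.5–2 kb. Sanger-sequence both ends to identify and orient it. This confirmation matters because length alone is a clue of unknown reliability.

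If an element is present, track it by quantitative PCR across a flank–element junction, normalised to a single-copy gene. If only eight bases were added, your amplicon plan will work.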